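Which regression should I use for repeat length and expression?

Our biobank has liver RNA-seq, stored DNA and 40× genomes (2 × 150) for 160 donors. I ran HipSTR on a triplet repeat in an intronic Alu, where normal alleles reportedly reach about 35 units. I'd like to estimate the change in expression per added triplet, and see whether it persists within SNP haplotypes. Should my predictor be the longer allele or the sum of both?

Remeasure the alleles before choosing, because both predictors depend on the calls you can trust least. A 35-unit allele fits in 150 bases, yet only a handful of reads will cross it with enough flank, and Alu flanks map poorly. HipSTR often reports a short/long donor as short/short, which distorts your slope while looking perfectly clean.

Switching to ExpansionHunter is no guarantee. Either caller can disagree with long-read amplicons in a majority of longer-allele carriers, and their errors need not run the same way. How widely this applies across loci is uncertain, but the new counts will show you for yours.

Keep your SNP haplotypes. For every donor entering the regression, amplify from unique sequence outside the Alu, note the gel sizes, and obtain roughly 3,000 nanopore reads through the repeat. Basecall with a single model, run TRGT with identical boundaries, and review reads where the gel or haplotype disagrees, since PCR favors shorter alleles.

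Confirm a subset by capillary fragment analysis, because even deep nanopore counts can be systematically shifted. Then fit your models.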